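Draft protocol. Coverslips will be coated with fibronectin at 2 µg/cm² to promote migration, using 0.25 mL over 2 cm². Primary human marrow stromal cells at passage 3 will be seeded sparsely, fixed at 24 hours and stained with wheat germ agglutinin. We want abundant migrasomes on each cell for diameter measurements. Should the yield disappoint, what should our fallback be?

Comments. The draft relies on driving a single process, so the instinctive fallback will be to drive it harder. Where the product has an alternative origin, that can use up several rounds of troubleshooting while a better condition goes untried.

Here that would mean adding fibronectin, which is unlikely to increase the share of cells with fibres. You might then blame the donor for a low yield that partly reflects the surface.

These cells also generate migrasomes by edge retraction, with no migration needed. On limited evidence, poly-L-lysine outyields fibronectin, collagen IV and laminins, probably because the fibres stay more securely attached. Write the fallback as follows.

1. Coat with 0.25 mL of poly-L-lysine at 40 µg/mL, giving 5 µg/cm². Include fibronectin at the same density.
2. Keep fixation at 24 hours, without waiting for migrasomes to accumulate.
3. Image every side of each cell, including cells with no trail.
4. Count over 50 cells per replicate in three independent experiments, and switch if poly-L-lysine gives the higher median in each.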